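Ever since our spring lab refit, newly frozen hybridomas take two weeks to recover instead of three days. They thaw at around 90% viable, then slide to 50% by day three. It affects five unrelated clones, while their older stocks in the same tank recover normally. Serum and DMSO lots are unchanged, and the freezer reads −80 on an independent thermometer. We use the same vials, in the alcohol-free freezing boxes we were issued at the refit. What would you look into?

I'd look first at the cooling rate in the new boxes, since containers meant to give 1°C per minute can cool at quite different rates. The older stocks largely clear your tank, thawing and recovery medium, and freezing injury often appears as stalled growth and delayed apoptosis despite good initial viability.

These boxes normally work well, but many need every slot filled, so use dummy vials containing the same volume of freezing medium. Check that any metal core ring is present, start with the box dry and at room temperature, and leave space around it in the freezer. Reusing a box while it is still cold changes the cooling profile.

Before freezing more stocks, log a few runs with a thermocouple in a dummy vial and the lid sealed around the wire. Going from −10 to −40°C should take about 30 minutes. If it is much faster even when correctly loaded, add insulation or change container, then measure again.

Next, consider whether the refit changed your handling. A longer walk could mean more time in DMSO before cooling, or warming on the way to the tank. Start cooling within about ten minutes of adding cold freezing medium, and transfer on dry ice the next morning. Also test for mycoplasma and verify incubator temperature and CO2, since stressed cultures freeze poorly.

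To separate these, split one healthy, log-phase culture between the new box as currently used, a correctly loaded one, and a borrowed isopropanol container. Compare viable counts at 0, 24, 72 and 96 hours after thawing, as all three may look alike on day one. If only isopropanol works, switch to it. If all three fail, pursue handling and culture health.

Meanwhile, protect your older stocks, and check antibody secretion before rebanking any slow recoverers, because nonproducers can take over.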